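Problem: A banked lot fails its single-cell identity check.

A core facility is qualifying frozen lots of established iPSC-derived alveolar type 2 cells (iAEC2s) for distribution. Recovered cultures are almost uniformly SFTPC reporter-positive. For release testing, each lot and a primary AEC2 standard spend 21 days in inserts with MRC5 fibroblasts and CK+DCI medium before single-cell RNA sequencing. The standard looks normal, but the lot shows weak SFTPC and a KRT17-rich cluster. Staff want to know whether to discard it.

Likely cause: The release test may have changed the cells. MRC5 fibroblasts sustain primary AEC2s, but within a week they reduce SFTPC and NKX2-1 in iAEC2s and move a subset into a KRT5-negative, KRT17-positive transitional state. Prolonged culture adds to the drift, since iAEC2s need only about a third as long to reach confluence.

Remedy: Hold the lot and retest it without feeders.

1. Fix one capture date. Pilot the growth rates and adjust the following schedule so that all cultures finish similarly confluent.
2. At 21 days before capture, seed 5,000 sorted primary AEC2s and 50,000 fibroblasts per 24-well insert in 100 µL of 1:1 Matrigel and medium. Do not passage them, as this reduces SFTPC and colony formation.
3. At seven days before capture, plate dissociated iAEC2s alone in Matrigel droplets at 400 cells/µL. As a format control, seed 10,000 per insert in 100 µL of the 1:1 mixture, also alone.
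4. Feed CK+DCI every other day, placing 500 µL beneath inserts.
5. On capture day, isolate uncultured AEC2s from the same donors' cryopreserved tissue, because culture lowers maturation and immune gene expression.
6. Sort live cells, taking EPCAM-positive cells from cocultures. Record reporter positivity, normally above 95% in feeder-free iAEC2s, but do not gate on it, which would conceal drift.
7. Sequence, look for SFTPC-low clusters rich in KRT17, KRT8 and CLDN4, and calculate Pearson correlations across about 3,000 variable genes.
8. Score maturation within cell cycle phases, since iAEC2s cycle far more and maturation falls with proliferation.
9. State on the certificate that the lot and standard differed in feeders and culture duration.

If the abnormal cluster persists, investigate the lot itself. The feeder effect is documented for only one iPSC line, fibroblast line and medium, so confirm it locally by measuring SFTPC and KRT17 after a week with and without MRC5.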